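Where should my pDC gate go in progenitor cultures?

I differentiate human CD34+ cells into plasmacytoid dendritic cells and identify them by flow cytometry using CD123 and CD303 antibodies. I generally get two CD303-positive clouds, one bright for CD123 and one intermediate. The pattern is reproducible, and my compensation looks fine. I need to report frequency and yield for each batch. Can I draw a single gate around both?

Most people would apply their usual Fc block, set a threshold with a fluorescence-minus-one (FMO) tube, and accept everything above it. Here that can mislead you, because much of the intermediate cloud may be holding the antibody nonspecifically, probably through the high-affinity Fc receptor CD64. An FMO cannot reveal binding by an antibody it lacks. A conventional blocker may change nothing, and even Fc-engineered antibodies can give the artifact.

The key is to try human IgG together with a commercial Fc blocker.

1. Make five aliquots: unblocked, your usual blocker, purified human IgG, TruStain FcX, and IgG with FcX. If your dye is a cyanine tandem such as PE-Cy7, add a sixth with IgG and a monocyte blocker to suppress dye binding.
2. Use 2.5 µL of each blocker in a final 50 µL as a starting point. IgG stocks vary, so titrate yours.
3. Wait 15 minutes at room temperature, then stain with the blockers still present.
4. Gate live, lineage-negative, CD11c-negative cells. Read CD303 intensity and percent positive for each cloud separately.
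5. Adopt the condition giving the least intermediate signal while keeping CD123-high staining. Nonspecific signal should nearly vanish.
6. If it does, call that cloud CD123-intermediate CD303-negative. If it stays, sort the subsets and measure CLEC4C mRNA, which encodes CD303. For batches you cannot restain, label it unverified and possibly nonspecific.
7. Divide CD123-high cells that remain CD303-positive by live cells to get frequency. Multiply by the viable harvest to get yield.

Wrongly merging the clouds inflates both numbers by about (high + intermediate)/high, which can be severalfold. Some intermediate cells may mature later, but that does not make the whole cloud pDCs or precursors.

The evidence is limited to one cord blood protocol, and CD64's role is inferred, so run these tubes for your own culture and conjugate. Don't assume the gates suit blood or activated pDCs, since activation can lower CD123.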